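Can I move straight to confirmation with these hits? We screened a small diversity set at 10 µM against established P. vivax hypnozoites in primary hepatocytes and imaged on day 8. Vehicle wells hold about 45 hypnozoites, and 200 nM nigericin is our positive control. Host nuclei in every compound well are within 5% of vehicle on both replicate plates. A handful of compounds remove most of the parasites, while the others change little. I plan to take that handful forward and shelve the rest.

Yes, go ahead. The time to distrust an unchanged hypnozoite count is when the dose has injured the hepatocytes. Clearance of damaged parasites can then fail, making an active compound look inert, so wells with roughly 20% or greater nuclei loss need retesting at lower doses. Your nuclei stayed within 5% of vehicle on both plates. You have no such wells, and there is no reason on that account to dilute and rescreen your negatives.

1. Calculate inhibition on each plate as 100 × (vehicle − test)/(vehicle − nigericin), using that plate's control averages. Your vehicle count is within the desirable range of 40–50.

2. Advance the compounds above about 75% inhibition, checking that the two plates agree. Record the others as below the hit threshold at 10 µM on day 8.

3. Run each hit in duplicate through about twelve threefold dilutions, starting at 50 µM. Keep counting nuclei, as the top doses exceed what you have tested.

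4. Report the concentration causing 20% nuclei loss, the CC20. If that loss is never reached, write "greater than 50 µM".

5. Fit an ordinary sigmoid to obtain the EC50 and maximum inhibition. Use all the points unless a high dose shows both host toxicity and a return of parasite counts, in which case plot that point but omit it from the fit. If counts rise with the host intact, look at precipitation, dispensing and image segmentation.

6. Accept hits whose inhibition reproduces at concentrations with no nuclei loss. Your screen already points that way.

One separate limit applies even to healthy cultures. Day 8 can miss slowly cleared compounds, as it largely does primaquine and tafenoquine. If you have a reason to suspect similar behaviour in any of yours, read those at days 12–20. Otherwise, shelve the rest as planned.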